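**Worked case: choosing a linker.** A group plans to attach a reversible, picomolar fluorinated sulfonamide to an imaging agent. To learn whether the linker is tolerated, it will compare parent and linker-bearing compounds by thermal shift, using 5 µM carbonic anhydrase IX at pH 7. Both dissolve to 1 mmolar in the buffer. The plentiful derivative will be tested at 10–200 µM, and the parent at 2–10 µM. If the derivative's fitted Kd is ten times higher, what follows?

One might suspect the derivative of precipitating, but its doses stay far below its solubility. The weightier issue is that two very tight interactions are being compared over different ranges, through a model that assumes equilibrium. If exchange is too slow for that assumption, the answer can depend on where the data were collected.

For this enzyme and inhibitor class, melting temperature (Tm) can rise until one equivalent and then go no further. Slow dissociation is a plausible cause, though it has not been demonstrated. At a fixed Tm, inferred Kd is proportional to free ligand, so the derivative is penalised simply for being tested in greater excess. The whole difference could be artificial, and a useful linker discarded.

Give both compounds the same series, dense between 0.5 and 2 equivalents of carefully measured active enzyme, with several higher doses. Fit a continually rising curve in full. For one that flattens at 1:1, anchor the ligand-depletion model at the ligand-free Tm and the first saturated point, holding unfolding parameters and binding enthalpy fixed.

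Because anchoring is empirical, repeat at pH 5 to weaken binding, with the appropriate unfolding parameters. Use each sulfonamide's pKa and that of the zinc-bound water to obtain intrinsic constants. Judge the linker only once each compound's two values agree within about twofold.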